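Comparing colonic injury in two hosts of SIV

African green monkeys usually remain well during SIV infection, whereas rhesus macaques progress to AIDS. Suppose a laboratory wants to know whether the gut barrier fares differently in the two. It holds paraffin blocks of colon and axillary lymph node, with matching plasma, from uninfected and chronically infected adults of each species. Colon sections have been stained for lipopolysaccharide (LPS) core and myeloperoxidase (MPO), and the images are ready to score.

The natural first move is to compare staining in the lamina propria and call the more heavily stained species leakier. This can give the wrong answer. Healthy green monkeys have more colonic LPS and MPO-positive cells than healthy rhesus, as much as some chronically infected rhesus, yet their epithelium is intact and their peripheral nodes contain almost no LPS. Local staining reflects uptake, retention and resident cells as well as leakage, so it cannot rank barriers across species. Proceed as follows.

1. Establish an uninfected baseline for each species and tissue. This matters most. Stain the groups together, with chronically infected rhesus as the positive control.
2. For LPS and MPO, calculate 100 × positive area / tissue area, averaging about 9–12 fields at 200× per animal. Subtract the uninfected mean for that species, and judge the change against variation between animals.
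3. Stain for claudin-3. Trace three or four stitched stretches of epithelium at 100× and calculate 100 × damaged length / total length.
4. Add a second microbial stain, such as polyclonal anti-E. coli. Expect it to be sparse in green monkey colon even where LPS is plentiful.
5. Apply both microbial stains to the axillary node to detect spread beyond the gut.
6. Check the result against plasma LPS, soluble CD14 and intestinal fatty acid-binding protein from the same animals.

High but stable staining with continuous epithelium and clean nodes indicates local containment. A rise above baseline with epithelial breaks and microbial products in distant nodes indicates barrier failure. Within rhesus, increases in LPS and MPO remain useful signs of injury.

The green monkey baseline rests on few animals, and diet, microbiota or staining batch could contribute to the species gap. No reliable conversion factor exists, so measure your own controls.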